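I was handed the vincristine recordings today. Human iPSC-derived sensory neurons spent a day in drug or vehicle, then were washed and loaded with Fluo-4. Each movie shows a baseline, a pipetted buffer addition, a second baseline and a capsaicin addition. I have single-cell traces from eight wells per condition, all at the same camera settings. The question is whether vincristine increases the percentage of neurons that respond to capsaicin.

I need a definition of a responder first. Buffer mean plus three SD is tempting, but pipetting pushes on cells, and treated neurons may fire in response. If a tenth do, that cutoff reaches roughly the height of their responses. I would discard real capsaicin responders and could read sensitization as suppression.

So the cutoff needs an upper limit. I'll calculate ΔF as smoothed peak minus preceding baseline, checking recovery between additions. Before comparing groups, I'll pool the vehicle wells and fix one ceiling, C, above their buffer noise and below clear capsaicin responses. If those overlap heavily, this won't work.

Using all its cells, each well then gets cutoff = min(mean buffer ΔF + 3 SD, C). Capsaicin ΔF above that counts as a response. I'll separately report the percentage with buffer ΔF above C, since an inflated cutoff would hide those cells too.

Capsaicin delivery also pushes on cells, so I'll repeat the comparison in buffer-negative neurons, a selected subset, and request an antagonist control. The formula has support from only one culture system, so I'll check that moving C leaves my conclusion intact.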